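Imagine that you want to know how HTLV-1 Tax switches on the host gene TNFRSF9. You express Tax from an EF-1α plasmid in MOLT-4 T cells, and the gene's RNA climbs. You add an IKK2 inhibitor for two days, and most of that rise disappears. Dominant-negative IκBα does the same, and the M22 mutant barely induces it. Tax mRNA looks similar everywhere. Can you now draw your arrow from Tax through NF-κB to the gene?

First compare your samples at equal Tax protein. NF-κB can stabilize Tax in T cells, so your three tests may agree simply because each destroys the inducer, whatever its promoter or mRNA level. Labs disagree about this, so blot those same cultures quantitatively. If Tax dropped, titrate wild-type plasmid down in uninhibited cells, holding total DNA constant, and plot induction against measured protein. Do your blocked samples sit on that curve? Then Tax loss could explain them. Points well below it support your arrow, provided that much Tax normally gives clear induction.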